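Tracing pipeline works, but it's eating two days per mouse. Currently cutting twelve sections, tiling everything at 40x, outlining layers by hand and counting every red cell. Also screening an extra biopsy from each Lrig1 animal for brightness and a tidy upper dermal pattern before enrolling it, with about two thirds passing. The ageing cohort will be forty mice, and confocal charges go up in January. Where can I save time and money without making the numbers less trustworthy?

The biggest saving is to sample less within each mouse, since differences between animals usually dominate the uncertainty. I'd also drop the screening biopsy. Efficient Lrig1-CreER induction labels reticular fibroblasts too, so you may be rejecting your best-induced mice. Selecting for a tidy upper dermal pattern also selects on your outcome, and could make ordinary variation look like spreading with age.

1. Enrol by genotype and induction record, with only predefined technical exclusions. You'd then need about forty mice rather than sixty. Keep animals with reticular label, measure its baseline in identically induced young mice and judge leak from uninduced controls. Mark earlier data as screened, and analyse some rejected animals if you have tissue, to see how much it mattered.

2. Subsample your existing counts from five or six mice, recalculating with three, four and six sections. Take the smallest number whose error is well below the spread between animals. I'd expect about four, evenly spaced from a random start and at least 100 µm apart.

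3. Image at 20x, which needs roughly a quarter of the tiles. Take systematically placed, full-depth strips chosen on DAPI alone. A slide scanner or widefield is often enough for 10 µm sections, leaving the confocal for thick sections and doubtful colocalisation.

4. Automate counting in QuPath by detecting nuclei and classifying them on tdTomato. Around 200 to 300 labelled cells per mouse usually describes the distribution well, though rare compartments need more. Keep total nuclei and area as denominators.

5. Draw only the top and bottom of the dermis, exclude follicles and calculate relative depth. Record thickness too, since it changes with age.

Before switching, run the short method on those same mice and check that it agrees within a margin chosen beforehand, say five percentage points. Include some old skin, whose autofluorescence can fool a threshold set on young animals. If automation struggles, hand counting the strips still saves most of the time.

Two or three hours of imaging and analysis per mouse is a reasonable target. Do the confocal validation before January, and freeze spare sections so you can add more cheaply.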